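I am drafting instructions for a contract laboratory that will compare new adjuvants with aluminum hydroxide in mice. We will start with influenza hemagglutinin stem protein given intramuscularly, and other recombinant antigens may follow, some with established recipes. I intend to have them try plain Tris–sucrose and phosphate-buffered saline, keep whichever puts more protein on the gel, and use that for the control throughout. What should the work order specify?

Specify near-physiological salt, and delete the rule that the best binder wins. Stem protein on aluminum hydroxide elicits lower titers and weaker protection in mice when Tris–sucrose lacks NaCl than when it contains 140 mM, although pH is the same and both adsorb over 90%. Your rule would favor that weaker control and make the new adjuvants look too good.

First, give the composition as 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. Permit PBS as an alternative, defined as 1 mM KH2PO4, 3 mM Na2HPO4 and 155 mM NaCl at pH 7.4. Tell the contractor to allow for the volume of adjuvant stock when making up the buffer.

Second, have them centrifuge a sample of the finished vaccine and subtract free protein from total protein to find the amount bound. Say explicitly that 70–80% is not grounds for rejection. That is the usual range for stem protein in PBS, which nevertheless gives better titers than the NaCl-free preparation.

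Third, require an immune readout of potency. A reasonable design, among others, uses 0.1, 1 and 10 µg of antigen, each with 50 µg of adjuvant in 100 µl, injected intramuscularly on days 0 and 21. Do not accept particle size or osmolality as a substitute, because aggregation and tonicity are no more than plausible guesses at how salt helps.

Fourth, request a saline arm for each later antigen, where a benefit is less assured but cheap to look for. If changing an established low-salt recipe would be costly, first have them run it with and without 140 mM NaCl at a limiting antigen dose, using about eight mice per arm. They should match Tris, pH and aluminum and report both adsorption and IgG. That recipe can stay if salt fails to lift the titers.

For the stem protein, write Tris–sucrose with 140 mM NaCl into the order now.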